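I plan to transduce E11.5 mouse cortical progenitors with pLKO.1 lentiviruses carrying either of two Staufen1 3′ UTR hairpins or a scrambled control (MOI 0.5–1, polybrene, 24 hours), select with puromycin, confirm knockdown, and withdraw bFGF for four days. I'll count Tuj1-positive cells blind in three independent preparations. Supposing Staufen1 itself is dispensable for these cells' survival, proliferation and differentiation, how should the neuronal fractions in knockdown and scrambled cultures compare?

Let's follow one progenitor through the experiment. It is dissociated, settles in bFGF, and spends a day with virus and polybrene. If transduced, it probably carries one or two proviruses. Over the next few days it makes hairpin, loses Staufen1 and survives puromycin while many neighbours die. Only then does bFGF disappear, prompting it to leave the cycle and differentiate.

Is it still a neurogenic progenitor by then? Stress and thinning may push some cells to differentiate early, and time in culture gradually favours glial fates. But E11.5 cells start early in their neurogenic period, and a few days in bFGF should leave plenty able to make neurons. The scrambled cell lives through the same events, so these shift the baseline in both arms. We would need substantially different titres, and hence densities after selection, to create a gap, and comparable MOIs make that unlikely.

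Next we can ask whether our cell loses anything besides Staufen1. Losing Staufen2 could matter, since it helps maintain cortical progenitors. However, a hairpin would need a good match to that transcript, and the paralogues' similarity lies mainly in their coding regions, whereas we are targeting the divergent 3′ UTR. Either hairpin could also repress unrelated transcripts through its seed sequence, but low copy number limits the dose, and two different sequences are unlikely to produce the same sizeable change in fate.

So our cell meets bFGF withdrawal in much the same state whichever virus it received, lacking only a protein it does not need. We should expect about the same Tuj1-positive fraction with both hairpins as with the scrambled control, within the variation between preparations, despite confirmed knockdown.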